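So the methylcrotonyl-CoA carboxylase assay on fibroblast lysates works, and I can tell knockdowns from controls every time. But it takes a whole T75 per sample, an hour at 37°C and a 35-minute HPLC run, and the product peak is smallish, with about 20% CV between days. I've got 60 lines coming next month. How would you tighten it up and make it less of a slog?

I'd shrink the reaction, shorten the run and put a pooled control lysate in every batch. Much of a T75 probably never reaches the column, so try a T25 pellet lysed in 40 µL, with 30 to 50 µg of protein per 50 µL reaction. Freeze washed pellets at -80°C as the lines become ready, then assay duplicates in PCR plates, where the hour costs you little.

Check that the mix is saturating. I'd use 100 mM Tris at pH 8, 50 mM KCl, 6 mM MgCl2, 3 mM ATP, 20 mM fresh bicarbonate and 0.5 mM methylcrotonyl-CoA. Stop with acid containing an internal standard, such as a well-resolved acyl-CoA, then spin, adjust to pH 4 to 5 and keep cold. Run one time course and protein series before committing. Look for HMG-CoA too, because the lysate's hydratase can convert your product onward. If it's appreciable, sum the two peaks.

A 50 to 100 mm core-shell C18 column with a gradient focused around the product should bring runs down to about 10 minutes and give taller peaks. Choose a 3 mm bore if your system suits it, and add a guard column.

For the CV, report activity per mg of protein relative to single-use aliquots of the pool, with a no-ATP blank on each plate. Assay that pool on three days first. If it's steady, your scatter comes from culture or lysis, so standardize confluence, time since feeding and serum lot. Plain DMEM has no biotin, so adding about 100 nM for several days before harvest is cheap insurance.

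If you can get LC-MS/MS time, it's the better fix for a small peak and should let you work from six-well plates. With a radioisotope lab, 14C-bicarbonate fixation avoids chromatography altogether. Whichever you choose, compare a few controls and knockdowns against the old method before the 60 arrive.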